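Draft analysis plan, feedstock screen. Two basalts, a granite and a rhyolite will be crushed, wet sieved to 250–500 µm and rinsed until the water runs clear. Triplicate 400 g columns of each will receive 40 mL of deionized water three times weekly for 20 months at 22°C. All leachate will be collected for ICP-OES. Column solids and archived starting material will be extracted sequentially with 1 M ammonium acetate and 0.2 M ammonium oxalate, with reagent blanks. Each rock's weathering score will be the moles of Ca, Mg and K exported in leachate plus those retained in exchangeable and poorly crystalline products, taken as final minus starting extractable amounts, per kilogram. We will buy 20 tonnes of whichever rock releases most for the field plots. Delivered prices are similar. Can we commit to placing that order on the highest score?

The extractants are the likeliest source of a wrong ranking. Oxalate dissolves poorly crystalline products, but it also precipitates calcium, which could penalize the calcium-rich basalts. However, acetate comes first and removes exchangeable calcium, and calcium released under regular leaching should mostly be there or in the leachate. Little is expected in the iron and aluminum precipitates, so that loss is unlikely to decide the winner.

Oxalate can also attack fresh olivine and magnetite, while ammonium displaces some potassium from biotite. Subtracting the starting material removes those contributions only if the primary grains are equally extractable before and after leaching. Are they? The archive keeps its freshly broken surfaces, while the columns spend twenty months losing whatever dissolves most easily. The difference therefore measures new products minus any loss of original extractability, and it cannot separate them.

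That shows a possible bias, but gives me neither its size nor the rocks most affected. Those can be learned only by experiment, and the evidence so far is limited. Fresh material can yield more to these reagents than weathered material, even after wet sieving and rinsing, and especially so for basalt. Damaged surfaces and adhering fines are the suspected cause. Your retained term can thus turn negative and cancel real release, potentially placing a good basalt below a less reactive rock.

No, do not commit to the highest score as defined. Run the columns, but choose the 20 tonnes on cumulative leachate export of Ca, Mg and K per kilogram, treating it as a minimum for release because some cations stay behind. Report starting and final extractable amounts side by side, outside the score. A final amount below its starting value will expose the problem at no extra cost.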